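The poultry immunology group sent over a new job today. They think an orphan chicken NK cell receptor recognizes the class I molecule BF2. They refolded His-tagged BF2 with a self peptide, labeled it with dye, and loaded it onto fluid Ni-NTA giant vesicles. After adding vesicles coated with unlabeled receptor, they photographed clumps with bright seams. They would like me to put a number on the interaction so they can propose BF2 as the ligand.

What catches my eye is refolded, labeled class I protein on vesicles that are free to touch each other. Mouse and human versions can form bright seams without any receptor. That evidence comes from a single laboratory, and I don't know whether chicken protein behaves similarly, but I cannot assume it is inert.

My first request is therefore BF2 vesicles alone, at the same density, from three preparations. I also want CD2 alone as a negative and CD2 with CD58 as a positive.

I'll subtract background and divide each seam's mean intensity by the summed intensities of the two free membranes. A seam twice as bright as two equal coats scores just 1. If BF2 exceeds that while a lipid dye doesn't, this preparation binds itself, although refolding, dye or aggregates could be responsible.

Then we need to repeat the mixture with a separate lipid color on the receptor vesicles, so I can score BF2–BF2 and BF2–receptor seams separately. I'll support the ligand proposal only if BF2 also concentrates against receptor vesicles.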